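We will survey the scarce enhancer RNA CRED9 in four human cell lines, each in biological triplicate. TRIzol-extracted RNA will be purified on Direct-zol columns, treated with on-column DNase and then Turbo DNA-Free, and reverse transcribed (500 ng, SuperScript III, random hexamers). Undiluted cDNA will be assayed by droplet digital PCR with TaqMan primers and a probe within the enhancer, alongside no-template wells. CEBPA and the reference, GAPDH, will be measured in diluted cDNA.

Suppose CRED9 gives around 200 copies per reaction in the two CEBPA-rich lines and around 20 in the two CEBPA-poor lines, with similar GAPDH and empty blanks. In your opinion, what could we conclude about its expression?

An assay within an unspliced enhancer transcript cannot distinguish cDNA from genomic DNA. Empty no-template wells exclude reagent contamination but say nothing about DNA carried in the RNA, so its possible contribution needs estimating.

At about 3.3 pg per haploid genome, 20 copies would require roughly 70 pg of amplifiable DNA per reaction, and 200 copies roughly 700 pg. If a well receives cDNA from 50 to 100 ng of RNA, these amounts represent around 0.1% and 1% contamination. That is credible for untreated RNA, but two successive DNase digestions should leave much less, probably a few copies at most. To create the pattern, DNA would also have to survive preferentially in both CEBPA-rich lines across their replicates. A uniform background would instead shrink the apparent ratio. Contamination is therefore an unlikely explanation for the difference, although a few copies would matter proportionally more in the low lines.

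Counting noise is also too small to explain it. Poisson uncertainty is roughly 20 to 30% at 20 copies and under 10% at 200, far short of a tenfold gap.

The reasonable conclusion is that CRED9 is expressed at roughly tenfold higher steady-state levels in the CEBPA-rich lines, with probable low expression in the other two. A no-reverse-transcriptase well for each preparation would confirm that the 20-copy signal is RNA and refine the ratio, but is unlikely to overturn the difference. CRED9 tracks CEBPA across these four lines, which does not by itself establish that it regulates CEBPA.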